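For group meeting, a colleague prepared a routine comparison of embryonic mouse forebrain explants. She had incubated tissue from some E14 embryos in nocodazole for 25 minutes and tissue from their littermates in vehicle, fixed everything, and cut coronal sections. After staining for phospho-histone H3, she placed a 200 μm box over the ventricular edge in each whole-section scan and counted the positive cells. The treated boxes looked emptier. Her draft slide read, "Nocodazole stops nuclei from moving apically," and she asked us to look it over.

**Review**

The counts may be perfectly accurate, but boxes of equal width need not contain equal numbers of progenitors. Even a short exposure to nocodazole can thin the cerebral wall and broaden the endfeet, making the ventricular edge some 1.2–1.3 times as long. Cells that would have fallen inside the box now lie beyond it. That alone removes around one mitosis in five from the tally, and the box gives no sign that it has happened.

Her existing scans are enough to begin the repair.

First, she should choose sections at matching rostrocaudal levels and follow the curve of the ventricle between two anatomical landmarks identifiable in every explant. With no pretreatment images, the littermates supply the baseline: s = treated length / control length.

Second, she should convert each treated count to cells per 100 μm of traced surface and multiply by s. This is the step most likely to change her slide. Counting every apical mitosis from one landmark to the other would accomplish the same thing.

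Third, she needs separate evidence of spreading, as not every lab gets the same result. She can measure wall thickness now and stain spare tissue for ZO-1 to view the endfeet face on. Their mean area will also reveal whether the surface widened perpendicular to her cuts. If it widened equally both ways, sections of one thickness need s² in place of s, and her apparent decrease might become an increase.

Finally, the slide should display the original densities, s and the adjusted densities, with error bars that include the uncertainty of the length measurements.

If a gap survives, she can call it consistent with a migration defect. If it closes, these counts give no evidence of one, although slower mitotic exit could be masking fewer arrivals. To say how many nuclei were stopped, she would have to film them.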